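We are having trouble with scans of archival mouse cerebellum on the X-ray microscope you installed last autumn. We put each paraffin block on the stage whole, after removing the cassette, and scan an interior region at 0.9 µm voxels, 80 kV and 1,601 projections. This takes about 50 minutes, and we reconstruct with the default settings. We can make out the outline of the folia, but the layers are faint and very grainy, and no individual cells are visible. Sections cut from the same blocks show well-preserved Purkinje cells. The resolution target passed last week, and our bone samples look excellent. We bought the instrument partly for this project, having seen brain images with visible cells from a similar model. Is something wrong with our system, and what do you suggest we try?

Your system is very probably fine, given the target and bone results. Unstained brain absorbs X-rays much like paraffin, and the surrounding block adds noise. Cells can still be seen in wax, but this usually takes a narrow core, a much longer scan, drift correction and phase retrieval. The images you saw probably used that approach, or a heavy metal stain.

I suggest trying the following on one block:

- Take a 1–2 mm punch from the cortex and mount it on a pin. This should help most.
- Drop to 40–50 kV and remove any filter.
- Increase the propagation distance in short test scans until fine edge fringes appear, stopping before source blur dominates.
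- Scan overnight with about 3,000 projections, aiming for at least 5,000 counts per pixel. Let the sample settle first and enable drift correction.
- Reconstruct with phase retrieval, such as a Paganin filter, and check the centre shift.

The layers should become distinct, and Purkinje cell bodies may well be visible along the granular layer. Voxels of 1.5–2 µm are enough for these and much less noisy. Results in paraffin vary between laboratories, even on similar instruments, so compare your slices with stained sections from the same core before punching more blocks.

If the blocks must stay intact, trim spare wax and use the same settings, but expect less detail. If a core still lacks contrast, dewax an expendable piece and stain it with iodine or phosphotungstic acid, or consider synchrotron imaging.

Should the core look blurred or show doubled edges, send us the projections and log so we can check drift and alignment.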